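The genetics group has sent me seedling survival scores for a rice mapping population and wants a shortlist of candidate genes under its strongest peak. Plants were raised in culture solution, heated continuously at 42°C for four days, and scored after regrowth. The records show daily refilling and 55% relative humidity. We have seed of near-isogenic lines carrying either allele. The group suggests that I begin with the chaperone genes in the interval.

Before ranking genes, I have to know which trait was mapped. Four days in that air could kill by desiccating shoots, however faithfully the trays were filled. An allele that reduces water loss could produce this peak, and a chaperone-only shortlist would miss it.

I begin with the chamber's vapor pressure deficit, 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100). With T at 42°C and RH at 55%, I get about 3.7 kPa, which is a heavy demand on a seedling.

The deciding experiment is to heat both near-isogenic lines at the original humidity and close to 100%, with solution kept ample. I predict better survival in the wetter air, because the water saved can matter more than the cooling lost. Pilots around three and four days should find an exposure where differences are visible, since a gap also vanishes when everything lives or dies. Then I need three separate experiments, roughly 50 plants per line and humidity in each, and about ten days of regrowth.

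Meanwhile, I will measure stomatal conductance and density and collect leaves through 36 hours or longer, as the first day may reveal nothing. Fresh weight F, overnight-soaked weight W and dry weight D give relative water content as 100 × (F − D)/(W − D).

If the favorable allele keeps leaves wetter and its benefit contracts in saturated air, genes affecting water loss move up my list. If a benefit remains, chaperones stay in contention, and I will examine heat shock protein induction during the opening half hour. Both could be true.

Finally, I want temperature logs from leaves and solution. Should the drier treatment cause more dehydration and death without being hotter, my interpretation gains support. I am extrapolating from one heat-sensitive background, so the shortlist stays provisional until then, and it will make no promise about fertility under heat at flowering.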